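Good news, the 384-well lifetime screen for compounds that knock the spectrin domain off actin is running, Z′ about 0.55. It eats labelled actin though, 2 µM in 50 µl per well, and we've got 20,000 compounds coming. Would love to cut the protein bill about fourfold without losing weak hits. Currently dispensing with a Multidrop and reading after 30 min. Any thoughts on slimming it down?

I'd aim for 1 µM actin in 25 µl, or, safer for weak hits, keep 2 µM and drop to 12.5 µl in low-volume 384-well plates. Try the latter first, since it saves fourfold without changing the binding equilibrium, and lifetime is fairly insensitive to volume.

1. Test 10, 12.5, 15 and 20 µl with at least 32 bound and 32 unbound controls each. Reset the focus, spin briefly and seal for the 30 minutes.

2. Scale the compound transfer to keep its concentration and DMSO unchanged.

3. Use a small-tube Multidrop cassette, recover the priming volume and run large batches. Your roughly 63 plates need about 300 ml, or 25 mg of actin, before dead volume.

4. Pilot about 1,000 compounds in both formats, including controls with less spectrin domain to mimic 20 to 30% displacement. At Z′ 0.55 with similar control variances, a three SD cutoff is already about 22% displacement, so you have little room for extra noise.

If small wells are too noisy, move to 1 µM in 25 µl and retitrate the domain to about 70% of the maximal lifetime change, since excess hides weak competitors. Compound fluorescence will matter more there, so flag wells with abnormal intensity.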